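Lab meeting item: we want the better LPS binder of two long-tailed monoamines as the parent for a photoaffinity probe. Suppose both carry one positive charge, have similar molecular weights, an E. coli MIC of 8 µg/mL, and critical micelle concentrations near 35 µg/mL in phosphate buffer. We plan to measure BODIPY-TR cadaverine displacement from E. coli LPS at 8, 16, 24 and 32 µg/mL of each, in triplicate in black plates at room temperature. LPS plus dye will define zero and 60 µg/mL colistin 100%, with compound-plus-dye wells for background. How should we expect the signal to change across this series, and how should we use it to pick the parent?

BODIPY-TR cadaverine is quenched when bound to lipid A, so displacement should raise its fluorescence until the accessible sites are occupied. With equal charges and similar molecular weights, equal mass concentrations make a fair comparison. The matching MICs say little about LPS affinity, since killing also depends on damage to the inner membrane.

Intrinsic fluorescence and direct effects on the dye are covered by the compound-plus-dye wells. Ordinary micelles should be scarce at the lower doses, and those wells would also reveal their onset near 32 µg/mL. Colistin is a usable reference, although it need not be a ceiling for compounds that act differently.

The harder problem is that the critical micelle concentration describes each amine alone. An anionic assembly such as LPS concentrates cationic amphiphiles and can form mixed aggregates with them well below that value. Dye can then brighten by dispersing in those aggregates, or dim as neutralized material clumps. Background wells without LPS reproduce neither effect.

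The range compounds this. Assuming a molecular weight near 300, the series spans roughly 27 to 107 µM. The LPS concentration is not given, but a typical 10 µg/mL would supply only several to perhaps twenty micromolar anionic charge. Even the lowest dose could therefore exceed the available sites. Weak binders would still give a rising curve, but stronger ones could already be at a plateau, with differences in height reflecting aggregate structure. The expected signal is thus above zero at 8 µg/mL, with any further rise liable to flatten or reverse, and four points spanning only fourfold cannot reliably separate these cases.

Choosing the brighter compound from this series risks selecting the better detergent. The series should be extended downward in twofold steps to about 0.25 µg/mL, and the parent chosen by the lower concentration needed to reach the same modest displacement on the initial rising limb. If those limbs overlap, the assay has not distinguished the compounds, and ease of installing the photoreactive group should decide.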